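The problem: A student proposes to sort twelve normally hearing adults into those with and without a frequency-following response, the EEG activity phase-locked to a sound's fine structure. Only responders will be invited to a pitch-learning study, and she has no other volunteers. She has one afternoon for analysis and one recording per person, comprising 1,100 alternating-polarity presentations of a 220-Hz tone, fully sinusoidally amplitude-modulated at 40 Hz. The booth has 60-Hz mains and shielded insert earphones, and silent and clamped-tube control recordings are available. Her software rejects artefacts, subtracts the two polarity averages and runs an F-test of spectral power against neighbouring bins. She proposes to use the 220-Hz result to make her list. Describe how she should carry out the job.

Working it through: Start with what reaches the ear. A fully modulated 220-Hz tone consists of the carrier and two sidebands, at 180 and 260 Hz, each with half its amplitude. All three invert with polarity, so subtraction keeps responses to all three while largely cancelling the envelope response at 40 Hz and its multiples. Her 220-Hz test is legitimate, but it examines only part of the fine structure.

Would anyone respond at a sideband and fail at the stronger carrier? They could. Limited experimental evidence suggests that the scalp response sums several generators with different delays, which can cancel at frequencies that vary between people. With only 1,100 presentations, such a dip could put a real responder below threshold. She has no spare volunteers, and checking the sidebands takes minutes.

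The lower sideband brings a complication, because 180 Hz is also the third harmonic of the mains. Subtraction will not necessarily remove that hum, since cancellation depends on stimulus timing. A clean silent recording would be reassuring, but hum can change with electrode contact between recordings. Neither 220 nor 260 Hz coincides with a mains or envelope harmonic, so those are safer grounds for an invitation.

Earphone leakage also survives subtraction, but the shielding reduces it and her clamped-tube recordings test for it. Cochlear microphonic survives too and disappears with clamping, although it is usually a lesser concern in scalp recordings at moderate levels. I would not hold up recruitment for it.

I cannot say that anyone's classification will change, but I am fairly confident that using the carrier alone is a needless risk. She should fix her rule before looking, then reject artefacts, subtract the averages and test both 220 and 260 Hz at 0.025 each, keeping stimulus and mains frequencies out of the neighbouring noise bins. The same analysis should be run on the silent and clamped recordings. She should invite anyone significant at either frequency whose controls are clean there, and record the others as having no response detected in this session.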